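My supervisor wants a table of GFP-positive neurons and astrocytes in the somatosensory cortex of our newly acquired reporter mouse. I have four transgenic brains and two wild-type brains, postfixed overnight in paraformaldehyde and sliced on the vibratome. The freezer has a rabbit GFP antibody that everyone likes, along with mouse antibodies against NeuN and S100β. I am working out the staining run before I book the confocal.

Ordinarily I would go straight to blocking and trust the run once neurons lit up, but that could leave my astrocyte column falsely low. Fixation probably hides enough GFP epitopes to lose thin, dim astrocytes while neurons still look excellent. A blank wild-type section says nothing about missed cells.

So I need neighboring slices from every brain, with one of each pair heated before blocking. That slice gets a wash, then 15 minutes at 80°C in 50 mM glycine and 0.1 M Tris at pH 8.0. Once it has cooled and been rinsed in phosphate buffer, the pair gets identical staining and confocal settings. I'll measure antibody signal, since native fluorescence may suffer, and set cutoffs from wild-type slices treated the same way.

What I care about most is double-positive cells divided by all S100β cells. If heat lifts that number without lighting up wild types or damaging tissue and markers, my table will use heated slices. There is little evidence on how widely this helps, so with no improvement I'll skip it.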